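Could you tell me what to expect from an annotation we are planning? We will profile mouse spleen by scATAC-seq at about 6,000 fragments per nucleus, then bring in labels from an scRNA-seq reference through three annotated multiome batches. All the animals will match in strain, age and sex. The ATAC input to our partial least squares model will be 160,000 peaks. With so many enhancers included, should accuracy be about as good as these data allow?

A biological mismatch between datasets is the usual concern, but your matched animals largely remove it. I would look instead at how thinly the observations are spread over the predictors. If each sample registers only a small, partly random subset of its features, two samples of one kind can look quite different, and finer resolution may add more noise than information.

With 6,000 fragments across 160,000 peaks, nearly every entry for a nucleus will be zero. I suspect that you will get usable labels with avoidable mistakes, which you could easily take for the limit of the assay.

In healthy human marrow, collapsing accessibility into gene activity scores can lower transfer error, although a bridge makes that collapse technically unnecessary. The likely reason is that denser counts are worth more than the enhancer detail given up. The evidence is narrow, so spleen needs its own check.

Sum fragments across each gene body and 2 kb upstream, treating bridge and query identically. Use your RNA model to give the bridge cells continuous label scores, fit a second model predicting those scores from gene activity, and apply it to the query. To compare this with peaks, let each multiome batch be the bridge while you predict the other two from ATAC alone. Average the misclassification rates across cell types, and adopt gene activity unless peaks score better.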